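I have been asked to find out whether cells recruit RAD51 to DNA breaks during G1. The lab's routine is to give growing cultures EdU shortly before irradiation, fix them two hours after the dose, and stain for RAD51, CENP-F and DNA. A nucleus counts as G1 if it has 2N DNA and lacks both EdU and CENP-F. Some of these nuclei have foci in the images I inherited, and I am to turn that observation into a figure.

My markers tell me where a cell was at fixation, but the claim concerns where it was when damaged. A cell hit in G2 or mitosis could divide and leave two damaged daughters. Both would be 2N and CENP-F-negative, and neither would carry EdU, since their mother had finished replicating. I cannot count on the G2 checkpoint to stop this, even within two hours of 10 Gy. Shams and repeats will not expose it, so I need a parallel culture that cannot divide.

1. I will prepare sham and irradiated cultures, each with nocodazole or vehicle.
2. Nocodazole goes in one hour before irradiation and stays until fixation, including in replacement medium. I will start at 50 ng/mL and find the lowest concentration at which shams accumulate mitoses without anaphases or telophases.
3. I will keep EdU present throughout and reject labeled nuclei, because early S cells have little CENP-F. Mitotic and 4N cells go too, as cells that slip out of arrest can resemble G1.
4. I will score about 200 G1 nuclei per set in each of three experiments, recording the positive fraction and, for crowded foci, total focus area multiplied by mean focus intensity per nucleus.
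5. I will subtract the matching sham from each irradiated value, separately for drug and vehicle.
6. I will confirm that irradiated S/G2 cells still form RAD51 foci in nocodazole, and stain for RPA to look for resected DNA in G1.

If the block removes the response, the foci probably came through division. Persistence supports recruitment within G1, without showing completed recombination, and a partial drop suggests both sources. Evidence for carry-over is narrow and indirect, so this comparison must decide it for our cells. Long recoveries would need live tracking, because prolonged arrest itself causes damage. For now, my legend can only say "G1 at fixation."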